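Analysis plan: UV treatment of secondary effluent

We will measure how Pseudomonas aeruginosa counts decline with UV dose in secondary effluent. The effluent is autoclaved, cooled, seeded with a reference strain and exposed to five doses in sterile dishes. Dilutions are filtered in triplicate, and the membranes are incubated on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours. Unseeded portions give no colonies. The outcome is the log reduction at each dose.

Colonies will be counted directly from the membranes, with no added confirmation step.

Confirmation matters when effluent still contains its native flora. Other species can then form presumptive colonies on a membrane even though they cannot grow on the agar itself. Roughly a quarter of presumptives fail when restreaked on the same medium, while nearly all P. aeruginosa regrow. Colour also misleads in such samples, because most true colonies are brown-tinged and purely blue or green ones are mostly other organisms.

Our effluent is autoclaved before a single strain is added, and the unseeded controls are blank. There are no other species for restreaking to remove, so the usual calculation applies.

1. Select membranes with 10–80 colonies and count every colony, whatever its shade.
2. Calculate CFU per 100 mL as 100 × colonies / millilitres of undiluted sample filtered.
3. Average the triplicates at each dose.
4. Report log10(N0/N), where N0 is the unexposed concentration and N is the concentration after exposure.

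Doses that yield no colonies will be reported as minimum reductions based on the detection limit.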